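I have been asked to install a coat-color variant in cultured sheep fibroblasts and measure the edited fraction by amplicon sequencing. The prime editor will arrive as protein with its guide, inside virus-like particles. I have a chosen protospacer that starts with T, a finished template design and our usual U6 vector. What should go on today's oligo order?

I'll order the native 20-nucleotide spacer, T included, plus a version with that T replaced by G. Habit says to prepend G for U6, but that can cut particle editing roughly three- to fivefold at some targets. The overhang probably weakens guide loading, and my fibroblasts cannot replenish the brief dose. I must also check that neither the software nor the vector or cloning overhang adds a G. The evidence covers few targets, so I'll compare both designs with the 21-mer at matched, nonsaturating particle doses.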